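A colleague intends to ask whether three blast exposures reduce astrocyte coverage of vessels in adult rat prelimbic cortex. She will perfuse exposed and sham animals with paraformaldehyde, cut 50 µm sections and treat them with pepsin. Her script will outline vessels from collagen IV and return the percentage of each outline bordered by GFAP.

Most people would start with that outline, but in perfusion-fixed adult rat cortex, sham or blasted, GFAP-rich segments very often show little or no collagen IV despite pepsin. Her script would skip them. She should first look for gaps in each group against a continuous endothelial stain. If they appear, she should try an independent vessel label, bearing in mind that in mice tomato lectin labels incompletely and fluorescent gelatin reduces GFAP-positive area. Scoring should begin once her chosen label proves continuous and preserves GFAP staining in her own rats.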